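Scaling RNA sequencing counts is meant to make deeply and shallowly sequenced samples comparable. Each sample gets one correction factor, on the assumption that every gene rises in step with total reads. Many genes don't, and the leftover trends can create or conceal correlations between them. Any correction can mislead when its reference does not track what it is assumed to track.

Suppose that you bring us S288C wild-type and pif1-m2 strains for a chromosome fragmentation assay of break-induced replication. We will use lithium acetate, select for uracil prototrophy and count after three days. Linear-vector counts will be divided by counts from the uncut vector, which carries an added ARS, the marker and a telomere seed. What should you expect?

The circle is your scaling factor, and is supposed to track only how readily cells take up DNA. Here it also responds to genotype. Expect colonies from it in wild type, but few or none in pif1-m2, although it needs no repair. The seed is probably responsible, since Pif1 acts on telomeric DNA. A low count will inflate the mutant's efficiency and may hide a defect.

Sequencing data can be corrected afterwards, but no analysis rescues a denominator of zero. Please request a CEN/ARS control with the same marker and no telomeric sequence. We will transform portions of each preparation with 100 ng of control or linear vector, and correct for the fraction plated. Submit wild type again too, because efficiencies normalized to different plasmids cannot be compared.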